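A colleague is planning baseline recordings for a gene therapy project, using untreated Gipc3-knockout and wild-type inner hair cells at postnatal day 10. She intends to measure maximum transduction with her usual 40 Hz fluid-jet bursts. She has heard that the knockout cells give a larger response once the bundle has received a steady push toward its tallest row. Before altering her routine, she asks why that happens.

The increase is real: these cells look much like controls under a sinusoid alone, then give more to the same sinusoid after an excitatory step. The leading explanation is that a safe burst moves their thick, crowded stereocilia too little to open every functioning channel. How the step helps is less clear. It could bring in channels on the extra rows, or it could change adaptation or bundle mechanics so that the normal rows contribute more.

Her routine would set the untreated baseline too low, and raising the drive risks separating rows and losing current. She should keep a safe amplitude and record two identical bursts with the step between them in both genotypes. Dividing the average second response by the average first expresses the gain. Pairs without a step will show what repetition does, and a small stimulus before and after will reveal lasting change.

She should add the step now and carry both currents forward as her baseline, without assigning the gain to any particular row.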